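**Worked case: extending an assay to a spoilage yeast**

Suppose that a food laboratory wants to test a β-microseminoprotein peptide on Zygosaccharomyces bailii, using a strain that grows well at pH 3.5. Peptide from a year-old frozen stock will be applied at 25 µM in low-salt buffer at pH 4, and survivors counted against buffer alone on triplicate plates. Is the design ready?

The obvious concern, that acidity alone will kill the cells, is answered by the strain's growth at a still lower pH. Less obvious is the assumption that a stored reagent enters the test free to act. An inhibitor already attached to it is not excluded by being left out of the buffer, and can conceal real activity.

Such concealment occurs when stored β-microseminoprotein peptides are tested on Candida albicans, probably through bound trace calcium, and EDTA reverses it. It should be suspected with this yeast too, where full survival would be misread as a dead stock or an insensitive organism.

Neither verdict is justified without two further treatments: peptide premixed with EDTA at 25 µM each, and 25 µM EDTA by itself. The first is scored against the second, because the chelator may inhibit the new species. All four treatments should also be run on about 10,000 C. albicans cells for four hours at 37°C, to establish whether the stock has recoverable activity under known conditions.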